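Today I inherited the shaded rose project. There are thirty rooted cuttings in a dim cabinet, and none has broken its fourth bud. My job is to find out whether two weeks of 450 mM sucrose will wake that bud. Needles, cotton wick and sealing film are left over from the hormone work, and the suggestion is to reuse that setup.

I won't use wicks here. Sugar at 300 mM or higher can crystallize on them despite sealing, so a sleeping bud might just be an unfed one. I'll keep 450 mM and deliver it through that node's leaf. I'll leave the two innermost leaflets, cut the rachis (the central stalk), and plunge its tip into a 1.5 mL tube of solution, kept topped up. After a week I'll recut 0.5 cm and reimmerse it immediately. Controls will get matching mannitol identically. Since late uptake is unproven, I'll weigh tubes against an evaporation blank.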